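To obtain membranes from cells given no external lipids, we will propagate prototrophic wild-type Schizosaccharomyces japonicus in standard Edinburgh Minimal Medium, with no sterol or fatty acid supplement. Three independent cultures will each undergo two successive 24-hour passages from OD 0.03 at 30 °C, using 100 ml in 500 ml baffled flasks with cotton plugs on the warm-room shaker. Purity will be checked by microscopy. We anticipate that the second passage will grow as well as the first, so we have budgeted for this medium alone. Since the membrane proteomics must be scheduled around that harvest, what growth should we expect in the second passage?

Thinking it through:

What could the first passage have that the second lacks? It could inherit lipids and nutrients from the starter. Each passage from OD 0.03 dilutes those many times over. By the second, the cells must make essentially all their own membrane. Can they? A prototrophic strain can build fatty acids from glucose. The medium supplies biotin, pantothenate and inositol afresh each time.

Could oxygen run short? Sterol synthesis and fatty acid desaturation both need it. But 100 ml in a shaken 500 ml baffled flask is well aerated, and cotton lets gas through. S. japonicus also tolerates oxygen shortage unusually well, and makes hopanoids that can stand in for sterols, though labs report mixed results on how well it grows without oxygen in this medium. I see no lipid reserve whose exhaustion would stop growth.

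Where does the glucose go? This yeast respires very little, so much of it becomes ethanol. That limits yield, but equally in both passages. Little ethanol or acid travels with such a small inoculum. Could shaking strip the carbon dioxide needed for biosynthesis? It might lengthen the initial lag. However, fermentation keeps supplying it, and both passages begin at the same density. Evaporation should also be small over one day at this volume.

Could the transfer itself matter? If the first culture reaches stationary phase, the second may start a little later. I would expect a short lag from that, with no progressive decline. Three independent cultures and microscopy should expose an odd flask or obvious contamination.

I expect the second passage to grow about as well as the first, with a similar rate and final density. I am reasonably confident of that. Keep the unsupplemented medium and schedule the proteomics around the planned harvest.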